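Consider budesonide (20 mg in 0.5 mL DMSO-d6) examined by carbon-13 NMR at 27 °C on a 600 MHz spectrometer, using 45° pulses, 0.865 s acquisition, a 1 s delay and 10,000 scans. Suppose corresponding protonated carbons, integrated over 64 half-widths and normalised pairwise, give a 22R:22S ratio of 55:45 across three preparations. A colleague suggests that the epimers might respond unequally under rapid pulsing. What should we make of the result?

A carbon-13 integral depends on the number of nuclei, their recovery between pulses and any nuclear Overhauser enhancement from proton decoupling. With pulses 1.865 s apart, different kinds of carbon can respond quite differently. A pairwise ratio, however, is biased only if the same carbon behaves differently in the two epimers.

Protonated carbons relax mainly through their attached hydrogens, at rates set by molecular motion. These epimers have the same attached hydrogens and nearly the same shape, and they tumble in the same solution, so their relaxation and enhancement should closely match. Their ring carbons also relax quickly in viscous DMSO, with T1 values of roughly 0.2 to 0.6 s. Even if one epimer's T1 were 0.5 s and the other's 0.6 s, 45° pulses would give about 99.3% and 98.6% of full signal, shifting the composition by less than 0.2 percentage points.

Unequal response is therefore far too small to explain the excess of 22R. The sample contains about 55% 22R and 45% 22S budesonide.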